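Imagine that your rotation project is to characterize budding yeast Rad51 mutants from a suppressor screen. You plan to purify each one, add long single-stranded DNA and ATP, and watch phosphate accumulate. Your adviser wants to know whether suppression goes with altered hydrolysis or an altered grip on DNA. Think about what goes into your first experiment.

You may want to pour in DNA, but consider human RAD51. Too much long ssDNA slows the wild-type enzyme until a variant with barely over half its turnover can look healthy. That gives us reason to check yeast.

Titrate wild type and mutant from zero to thirty nucleotides per protomer. If wild type drops or the curves converge, work where wild type is fastest. Identical peak positions won't prove identical grip, which takes a separate binding measurement.

So start your project at three nucleotides per protomer, with that titration and a gel shift alongside.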